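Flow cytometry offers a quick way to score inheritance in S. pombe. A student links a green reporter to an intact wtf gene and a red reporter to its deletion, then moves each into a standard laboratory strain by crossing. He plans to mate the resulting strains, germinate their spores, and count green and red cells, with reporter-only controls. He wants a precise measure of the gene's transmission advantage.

**1. Will counting more cells guarantee the right answer?**
No. The crosses that introduced the reporters could have converted a paralog into a suppressor. Rescued red cells would make drive look weak at any sample size.

**2. What belongs before the cytometry?**
He should amplify the driver's closest paralogs from unique flanks in both final parents, prioritizing antidote-only genes, and sequence them completely to find driver-derived stretches.

**3. Does such a stretch prove suppression?**
No. He should delete that locus in both parents and compare color ratios with and without it.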